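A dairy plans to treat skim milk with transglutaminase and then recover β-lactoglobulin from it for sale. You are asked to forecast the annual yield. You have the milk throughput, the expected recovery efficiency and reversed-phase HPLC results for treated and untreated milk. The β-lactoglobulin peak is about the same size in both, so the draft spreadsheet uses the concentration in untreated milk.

**What does the forecast assume?**

It assumes that an unchanged peak means unchanged β-lactoglobulin.

**Why could that overstate the yield?**

After transglutaminase treatment, whey peaks can hold steady or grow while monomers disappear, probably because cross-linked products elute with them. The dairy could be counting protein it cannot recover.

**What should you do before forecasting?**

Run several enzyme doses and an identically heated, enzyme-free control on non-reducing SDS-PAGE. Measure the remaining β-lactoglobulin monomer by calibrated densitometry, and multiply that concentration by throughput and recovery efficiency. Until then, mark the yield as unconfirmed.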